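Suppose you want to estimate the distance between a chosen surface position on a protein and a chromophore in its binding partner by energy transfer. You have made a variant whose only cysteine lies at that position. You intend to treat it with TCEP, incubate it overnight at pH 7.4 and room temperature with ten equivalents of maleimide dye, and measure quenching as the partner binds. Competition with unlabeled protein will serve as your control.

Quenching data arise whenever binding brings a dye close enough to the acceptor, whichever residue holds that dye. The calculated distance belongs to your chosen position only if the dye is there.

**1. Could this plan give reversible quenching and still yield the wrong distance?**

Yes. Surface cysteines can join two protein molecules in a disulfide, and TCEP treatment does not always free them. The T70C variant of cytochrome b5 stays dimeric through it. Meanwhile, a night with tenfold dye labels lysines and the amino terminus, even on protein with no cysteine. Such a probe can give a binding signal that unlabeled protein reverses. Your control would pass while the distance reflected dyes scattered over the surface.

**2. How should you prepare the probe?**

Above all, make the thiol available. Keep an untreated aliquot, then reduce the remainder with 10 mM DTT for 30 minutes at room temperature, a treatment that does reduce the b5 dimer. Desalt thoroughly so that DTT cannot use up the maleimide, and reserve a gel sample. At once, add fivefold dye for two hours at room temperature, then remove the excess. If labeling is weak, revisit the reduction and desalting without increasing dye or time.

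**3. What evidence would let you assign the distance to that position?**

Your protein need not behave like b5, so test it directly. Run the untreated and the reduced, desalted aliquots on a nonreducing gel, and require essentially pure monomer in the latter. A band at double the mass is a warning, especially if it fluoresces after labeling. Confirm that a cysteine-free control labeled alongside stays almost dark. Finally, map tryptic peptides by tandem mass spectrometry, permitting dye on cysteine, lysine and the amino terminus, since a one-to-one labeling ratio cannot locate it. Calculate the distance only from a batch whose dye maps solely to the cysteine.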